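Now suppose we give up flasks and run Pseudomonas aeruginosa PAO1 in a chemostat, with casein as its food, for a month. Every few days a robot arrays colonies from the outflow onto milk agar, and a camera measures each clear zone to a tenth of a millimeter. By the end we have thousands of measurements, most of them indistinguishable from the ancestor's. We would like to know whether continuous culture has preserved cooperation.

Your camera cannot tell you. It sees the endoprotease LasB, but growth on casein needs a secreted aminopeptidase too. Mutants lacking RpoS let others supply that enzyme, clear milk perfectly well, and could be a quarter of your cells. So have the robot also print onto ammonium-free M9 containing 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate, the only nitrogen source. Include wild-type and rpoS controls. Whatever barely grows after a day at 37°C is a suspect. This proxy is lightly tested, so check both suspects and apparent cooperators on casein. Cheaters struggle alone and spread among producers.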